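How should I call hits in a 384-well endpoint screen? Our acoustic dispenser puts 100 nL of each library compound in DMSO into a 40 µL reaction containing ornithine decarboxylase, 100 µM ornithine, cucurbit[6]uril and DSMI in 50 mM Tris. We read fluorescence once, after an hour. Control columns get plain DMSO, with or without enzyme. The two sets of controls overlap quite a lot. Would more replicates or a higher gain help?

Fluorescence in this assay reports how much DSMI is bound to cucurbit[6]uril, so anything that occupies the host lowers it, including DMSO. Your wells contain 0.25%. The surviving signal is roughly 1/(1 + DMSO%/0.056), which is under a fifth before any putrescine forms. Gain, replicates and matched controls cannot put the dye back. Change the protocol as follows.

1. Find your solvent limit. Titrate DMSO from zero to 0.25% against the complex and against free dye, which should be unaffected. At each level, calculate the window as fluorescence without putrescine minus fluorescence with saturating putrescine. Expect a limit near 0.005%, but trust your own titration, since support for that value is slim and conditions matter.

2. See whether you can dispense within it. In 40 µL, you can afford 2 nL of DMSO, which delivers 1 µM from a 20 mM stock. Aqueous stocks also work.

3. Otherwise, use two plates. Run the reaction without reporter in the first, transfer a timed aliquot into reporter in the second and read promptly. You need at least 0.25/0.005, or 50-fold, dilution, such as 1 µL into 49 µL.

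4. Make sure you can still see product. Complete conversion would now give only 2 µM putrescine. Use standards with matching ornithine and DMSO to set enzyme amount, substrate and time. Raising ornithine can hide competitive inhibitors.

5. Try 10 mM Tris if the pH holds. It may widen the window up to about twofold, though DMSO will still compete.

6. Validate without enzyme. Vehicle wells should be almost as bright as solvent-free wells and drop similarly when spiked with putrescine. Test the compounds this way too, since some may bind the host.

You can then call wells that stay bright as hits. If dilution costs too much sensitivity, consider derivatising putrescine with DAB, which reportedly tolerates nearly 3% DMSO at detection. Check the enzyme's own solvent tolerance separately.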